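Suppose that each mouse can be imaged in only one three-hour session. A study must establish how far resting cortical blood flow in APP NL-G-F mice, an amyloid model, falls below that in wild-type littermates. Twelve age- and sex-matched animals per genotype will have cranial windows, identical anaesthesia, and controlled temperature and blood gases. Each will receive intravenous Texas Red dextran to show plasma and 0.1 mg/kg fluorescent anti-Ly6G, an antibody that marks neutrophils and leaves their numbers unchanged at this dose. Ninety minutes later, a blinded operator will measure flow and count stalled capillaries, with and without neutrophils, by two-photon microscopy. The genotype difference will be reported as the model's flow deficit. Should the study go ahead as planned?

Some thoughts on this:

The reported deficit has to describe these mice as they would be without any intervention. Surgery and anaesthesia both alter cortical flow, but they are matched and blood gases are controlled, so they are ordinary limits of the preparation. Dextran stays mainly in plasma and, at tracer amounts, should change viscosity little and similarly in both groups.

The antibody needs closer attention because it binds cells that help determine flow. A 25 g mouse receives 2.5 micrograms, which at 150 kDa is about 17 picomoles, or ten trillion molecules. In roughly 2 mL of blood, that starts near 8 nM and provides millions of molecules per circulating neutrophil. Even allowing for uptake in marrow and spleen, the dose could coat those cells substantially. Unchanged counts rule out depletion, but say nothing about how the coated cells behave.

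In amyloid mice, neutrophils adhering in capillaries contribute to reduced flow, and anti-Ly6G at higher doses can release these stalls within minutes, before any depletion. Ninety minutes is therefore ample time for an effect, although evidence that the antibody improves flow in these models is mixed across laboratories. Each blocked segment also slows its neighbours, so freeing a few can raise flow appreciably. Wild-type mice have fewer stalls to release, which means that identical dosing would not cancel the effect. The genotype gap would shrink, and the neutrophils responsible would have left before being counted. Blinding cannot correct this, and there is no second session in which to recover the untreated value.

The study should change its order before going ahead. The label risks making the deficit look too small, and although the size of the effect at this dose is uncertain, it is too plausible to ignore. Flow and total stalls should first be measured with dextran alone, and that comparison reported as the deficit. The antibody can then be given and the same vessels reimaged ninety minutes later, within the three hours, with neutrophil counts treated as describing only the stalls that remain after labelling.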